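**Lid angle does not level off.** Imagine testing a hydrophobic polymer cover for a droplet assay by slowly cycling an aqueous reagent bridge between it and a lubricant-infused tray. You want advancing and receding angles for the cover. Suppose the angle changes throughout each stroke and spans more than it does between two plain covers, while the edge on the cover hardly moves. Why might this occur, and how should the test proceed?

This pattern is established for glycerol–water between silanized glass and a surface infused with silicone oil. Oil crosses the bridge, the glass's angle range widens and loses its plateaus, and the infused end does most of the sliding. Your materials need their own check.

The explanation is still open. A ridge of oil could pin the edge, or an oil cloak could reduce surface tension so that existing pinning covers more angles, with sliding at the tray keeping the plateaus out of reach. Both might operate.

To screen the polymer, slowly inflate and withdraw a drop until its edge moves each way, before and after a little lubricant reaches it. Repeat at several spots, with oil-free controls cycled for the same time. Widening beyond their drift and scatter disqualifies the dry angles without identifying a mechanism. Any other result still calls for bridge measurements, since oil delivery may differ.

Bridge measurements capture the unequal ends, though their predictive advantage is untested. Record angle and contact radius at both cover and tray with lubricant present, and use those curves.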